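What does it mean when a sample matches its control? In RNA interference screens, a non-targeting RNA supplies the standard for normal reporter expression. Yet it can lower expression itself, possibly through a chance match to a host gene. Candidates that lower expression equally then appear harmless.

Similarly, mice lacking one copy of the cilia gene Ift88 in muscle stem cells seem reasonable controls for mice lacking both. But their muscle repair can already be impaired, which shrinks the apparent knockout effect. Both references have moved toward the outcome being tested.

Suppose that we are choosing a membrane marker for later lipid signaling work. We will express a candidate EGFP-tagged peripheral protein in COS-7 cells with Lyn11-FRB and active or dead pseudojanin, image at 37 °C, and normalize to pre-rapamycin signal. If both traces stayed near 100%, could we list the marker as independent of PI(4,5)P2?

No measurement here comes from cells free of the experimental machinery, so anything that machinery does in advance drops out of the comparison. The anchor corresponds to the control RNA or the missing gene copy. If it has already displaced the easily released protein, a lipid-dependent marker could pass as stable.

Lyn11-FRB can reduce localization by itself, for unknown reasons and on evidence from just one protein. Neither dead enzyme nor normalization exposes this. Unlike a faulty control RNA, an anchor is needed for the treatment to work, so confirmation takes a different method.

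1. Image the candidate alone, with anchor, and with everything, at matched expression, total DNA and time.
2. Compare unnormalized L = 100 × M/(M + C), using mean membrane and cytosolic intensities. Free EGFP gives the floor.
3. Before listing the marker, omit the anchor and co-express constitutively active 5-phosphatase IV for roughly 14 hours. Localization should match that with inactive enzyme and protein alone.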